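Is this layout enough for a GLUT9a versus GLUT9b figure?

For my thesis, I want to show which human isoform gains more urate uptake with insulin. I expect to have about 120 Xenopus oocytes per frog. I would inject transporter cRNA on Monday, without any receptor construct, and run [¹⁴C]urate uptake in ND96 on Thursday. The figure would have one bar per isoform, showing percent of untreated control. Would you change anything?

I would change Thursday's buffer, and then the figure. In oocytes using their endogenous receptor, GLUT9a does not measurably respond to insulin in ND96. Leave out that buffer's 2 mM K⁺ and insulin brings its uptake to around three times the untreated level. Your bars would favor GLUT9b in ND96 and GLUT9a in K⁺-free medium.

On Monday, inject 40 oocytes with GLUT9a, 40 with GLUT9b and 40 with water. Keep them all in ordinary ND96 until Thursday, as they need K⁺ to maintain their ion gradients over those days.

On Wednesday, make the assay solution by replacing the KCl with NaCl. That comes to 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES. Bring it to pH 7.4 with NaOH, and check that your urate stock is not made up in KOH.

On Thursday, wash the oocytes into this solution and halve each set, making six groups. Treat one half with 1 μM insulin and the other with vehicle at about 25°C. Keep K⁺ out during the tracer incubation too, and choose a time over which uptake is still linear. Finish with cold washes and count the oocytes individually.

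For the analysis, take the insulin-treated water mean away from the insulin groups, and the vehicle water mean away from the vehicle groups. From those corrected values, work out each isoform's fold change and its gain in pmol per oocyte. Repeat with further frogs.

Percent-of-control bars would hide something important. Without K⁺, untreated GLUT9b takes up almost three times as much urate as untreated GLUT9a, although they are about level in ND96. The bigger percentage therefore need not mean the bigger gain.

Plot untreated and treated uptake for both isoforms, print the increment and fold change above each pair, and put "K⁺-free medium" in the legend.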